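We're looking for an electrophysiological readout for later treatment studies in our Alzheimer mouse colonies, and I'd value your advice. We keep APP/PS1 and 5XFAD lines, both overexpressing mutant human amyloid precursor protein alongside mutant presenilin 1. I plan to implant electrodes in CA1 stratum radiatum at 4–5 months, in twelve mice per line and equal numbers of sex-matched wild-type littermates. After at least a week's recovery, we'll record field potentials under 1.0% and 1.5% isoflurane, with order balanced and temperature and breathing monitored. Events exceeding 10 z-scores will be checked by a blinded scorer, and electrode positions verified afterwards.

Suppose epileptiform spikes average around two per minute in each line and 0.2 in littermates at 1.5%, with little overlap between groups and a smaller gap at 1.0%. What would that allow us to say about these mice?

The counts should be ample. A 30-minute recording would give roughly 60 events per transgenic mouse against six per littermate, with counting noise of about eight and two or three, respectively. At one event every 30 seconds, each lasting tens of milliseconds, there is no danger of events merging.

I would consider the threshold, since a z-score depends on the background. Isoflurane at 1.5% can produce burst suppression, and a quieter trace lowers the voltage needed to reach ten standard deviations. As a rough example, going from 50% to 80% suppression lowers the standard deviation by about 40%. That could shift borderline counts, but explaining a tenfold gap would require a systematic background difference in both lines, plus ordinary bursts passing your scorer as epileptiform. That seems unlikely, and comparing absolute amplitudes and suppression fractions in the same recordings will check it. The spikes themselves occupy only about 0.2% of the trace, so they should inflate the threshold modestly and work against your difference.

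The other issue is attribution. Both lines combine excess amyloid precursor protein, its various fragments and mutant presenilin. Their agreement makes an insertion-site peculiarity unlikely, but cannot single out amyloid-β or exclude an effect of overexpression. This matters if you want to claim a mechanism, which would call for a knock-in line, but it does not weaken the phenotype in your colonies.

You could say that both lines show hippocampal network hyperexcitability under isoflurane at 4–5 months, with about ten times the littermate spike rate at 1.5% and weaker separation at 1.0%. That would not establish awake seizures or a link to memory loss. It would make spike rate at 1.5% a good candidate treatment readout, with enough range to see a halving. Establish its stability between sessions, and keep recording time after induction fixed when you compare treatment with vehicle.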